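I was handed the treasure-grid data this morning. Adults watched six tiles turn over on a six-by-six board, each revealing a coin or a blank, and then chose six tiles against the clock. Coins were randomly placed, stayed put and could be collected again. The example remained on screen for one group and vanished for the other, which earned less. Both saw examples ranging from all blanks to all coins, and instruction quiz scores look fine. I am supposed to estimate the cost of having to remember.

My first impulse is to subtract mean earnings, but that assumes both groups were attempting the same thing. Once the example vanishes, a minority may start reproducing it, blanks and all. Practice and good quiz scores would not rule that out. I would be counting people who retained six locations out of six as forgetful.

So I need a label for each person before anything else. I'll set aside all-coin examples and call someone a copier if they match the full set on at least half the remaining trials. I'll do likewise for total avoidance, setting aside all-blank examples instead. Then I'll compare prevalence across groups and see whether moving the threshold matters.

Next I'll tally skipped coins, M, and repeated blanks, F. Expected loss is (1−p)M + pF, with p the coin probability of an unshown tile. I want that gap both including and excluding copiers, although the split is only descriptive, since hiding helps decide who lands in it.

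The clicks won't tell me why anyone copied. I'll request a strategy question and separate location and outcome probes next time.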